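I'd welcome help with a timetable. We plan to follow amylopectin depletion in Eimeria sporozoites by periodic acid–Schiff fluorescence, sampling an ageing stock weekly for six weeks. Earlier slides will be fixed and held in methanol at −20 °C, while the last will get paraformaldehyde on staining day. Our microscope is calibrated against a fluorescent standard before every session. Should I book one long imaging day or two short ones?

Reply:

Most people would worry about drift between sessions, but your calibration takes care of that.

What concerns me in the timetable is that samples which wait are treated differently from those which don't. If preservation affects staining, a change of method partway through a series puts a step into the curve, and it will look like something that happened over time.

For you, the step would fall just before the final sample. Toxoplasma cysts fixed and stored in cold methanol give weaker amylopectin fluorescence than those fixed in paraformaldehyde and kept in buffer, although trends within a method remain. With the mechanism unknown, I can't promise that Eimeria behaves alike. If it does, your early samples will read too low, hiding depletion or even suggesting a late recovery.

Use your first booking for a pilot. Alcohol's advantage for soluble glycogen is no reason to choose it for insoluble amylopectin, so divide one sporozoite preparation between methanol and the method that is brighter in Toxoplasma: 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), then PBS at 4 °C. Stain them together and compare at one exposure. Compare short and six-week PBS storage too, because no safe limit is established. Unless those checks argue otherwise, book whichever days suit you, and give every time point paraformaldehyde followed by refrigerated PBS.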